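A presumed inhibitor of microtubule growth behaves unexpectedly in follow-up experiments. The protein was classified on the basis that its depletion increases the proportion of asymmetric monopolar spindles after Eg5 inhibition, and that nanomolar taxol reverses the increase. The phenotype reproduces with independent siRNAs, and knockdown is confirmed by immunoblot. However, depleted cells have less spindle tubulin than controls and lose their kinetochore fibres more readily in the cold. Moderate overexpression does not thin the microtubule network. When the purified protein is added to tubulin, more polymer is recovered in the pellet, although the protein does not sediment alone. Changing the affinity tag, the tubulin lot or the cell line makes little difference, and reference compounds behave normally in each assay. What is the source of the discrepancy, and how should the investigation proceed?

The original classification is the likeliest error, and the protein is probably a microtubule stabiliser or assembly factor. Reduced spindle tubulin, cold-sensitive kinetochore fibres and increased polymer in vitro all point that way. Taxol-reversible monopolar asymmetry can follow the loss of an assembly promoter as well as an inhibitor, and additional siRNAs support only its specificity. This may not hold in every system, so the direction should be checked independently. Further changes of tag, tubulin or cell line are unlikely to help.

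The leading mechanism is suppression of catastrophe or promotion of rescue, followed by enhanced nucleation and then faster elongation. Slower growth remains possible, because some proteins both slow and stabilise plus ends, but it needs direct evidence.

The first experiment should be EB3 tracking in control, depleted and siRNA-resistant rescue cells, imaged every one to two seconds in about 20 mitotic cells per condition across three repeats. Spindle regrowth after an hour on ice, with a time-zero sample, should be slower after depletion if the protein supports assembly. In parallel, TIRF assays with GMPCPP seeds, 10 to 15 µM tubulin and roughly 10 nM to 1 µM protein would separate growth speed, catastrophe and rescue, while seed-free reactions would test nucleation. Without TIRF, turbidity curves and dilution-induced disassembly provide a useful first distinction. The pelleted material should also be examined by microscopy, since bundles or tubulin aggregates can inflate recovery.

If the cellular and biochemical results still agree, the inhibitor label should be dropped and the protein described as promoting microtubule assembly or stability. Any faster plus-end growth after depletion should be reported separately, as it could be indirect.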